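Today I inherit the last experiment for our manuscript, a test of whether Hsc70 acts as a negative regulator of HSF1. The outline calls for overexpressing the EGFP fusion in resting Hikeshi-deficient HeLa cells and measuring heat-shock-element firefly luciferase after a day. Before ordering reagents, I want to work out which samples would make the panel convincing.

Location is the first thing to get right. With Hikeshi gone, making more Hsc70 does not give it the nuclear entry that repression requires. In this background the ordinary fusion drives the reporter upward, as does one bearing an export signal. A fusion bearing a nuclear localization signal drives it well down, dose by dose. That is my test sample, and the other two become compartment controls, all titrated with the same total DNA.

Could the upward shift simply be longer-lived enzyme? Possibly in part, I would guess, as firefly luciferase is an HSP70 client, but I can equally picture HSF1 becoming more active. To look at the enzyme, I can express it constitutively with and without Hsc70, add 25 μg/ml cycloheximide the next day for two hours at 37°C, and divide treated by untreated light.

The manuscript's claim concerns transcription, so the panel also needs RNA. I will order the nuclear construct and primers for HSPA1A and DNAJB1, and write "represses" only if that construct lowers both transcripts and luminescence.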